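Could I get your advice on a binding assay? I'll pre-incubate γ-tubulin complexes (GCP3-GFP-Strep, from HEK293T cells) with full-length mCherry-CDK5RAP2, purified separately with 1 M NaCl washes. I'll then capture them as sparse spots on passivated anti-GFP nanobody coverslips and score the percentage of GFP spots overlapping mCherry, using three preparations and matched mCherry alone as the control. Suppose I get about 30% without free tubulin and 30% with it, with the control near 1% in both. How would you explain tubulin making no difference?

The 1% control shows that mCherry itself hardly associates with the complexes or the surface, but it differs from the sample in more than the ability to bind γ-tubulin complexes. Full-length CDK5RAP2 is a large coiled-coil protein that could stick to coverslips more readily, so chance overlap need not cancel. However, with a matching radius of roughly 0.25 µm, 30% random overlap would require nearly two mCherry spots per square micrometre. Such crowding would be obvious and is unlikely on a well-passivated surface. Shifting one channel in the existing images would measure this background directly.

A second question is whether the tubulin-free condition really lacks tubulin, since both proteins come from cell extracts. The 1 M NaCl washes should remove most of what accompanies CDK5RAP2, and any carried over with the complexes would be diluted far below the micromolar concentrations normally added. Residual tubulin is therefore an unlikely explanation for identical results.

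Finally, a ceiling could conceal an effect. Tagged GCP3 labels partial assemblies as well as complete rings, and some mCherry is dark, so 30% is not an absolute occupancy. These limitations apply equally to both conditions, but if every competent complex were already occupied, tighter binding would go unseen. That matters for a claim about unchanged affinity, which would need a CDK5RAP2 titration, but it does not affect whether tubulin is required.

The likeliest explanation is that CDK5RAP2 binds the complex independently of free αβ-tubulin. Its CM1 motif contacts the complex itself, principally at GCP2, so it needs neither a tubulin bridge nor a nucleated microtubule. Tubulin is incorporated afterwards, during the nucleation that CDK5RAP2 stimulates. The result supports specific association, about thirtyfold above the tag control, with no detectable effect of free tubulin at the concentrations tested.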